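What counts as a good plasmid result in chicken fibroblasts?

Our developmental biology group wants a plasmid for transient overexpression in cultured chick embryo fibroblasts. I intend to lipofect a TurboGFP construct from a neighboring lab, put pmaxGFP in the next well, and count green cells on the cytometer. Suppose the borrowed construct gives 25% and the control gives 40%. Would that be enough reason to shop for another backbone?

No, because those wells differ in fluorescent protein as well as backbone. In transiently transfected mammalian cells such as 293T and B16, the GFP in pmaxGFP gives brighter cells and a higher percent positive than TurboGFP, despite their close relationship. Whether that carries over to chick cells is unsettled, so don't treat the proteins as equivalent or borrow a correction factor.

Your percentage counts cells that outshine an autofluorescence cutoff. A cell that takes up DNA but glows faintly is scored negative, which is how the choice of protein can end up looking like poor transfection.

Cut TurboGFP out of the borrowed plasmid and put in exactly the insert that pmaxGFP carries. Lipofect that construct, the original pmaxGFP and a plasmid with no fluorescent gene into the same batch of fibroblasts under the same conditions. Two days later, select intact cells, draw the cutoff using the nonfluorescent sample, and compare both the positive fraction and its mean intensity. Hold off on shopping, and keep the borrowed backbone if the rebuilt version runs about level with the control.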